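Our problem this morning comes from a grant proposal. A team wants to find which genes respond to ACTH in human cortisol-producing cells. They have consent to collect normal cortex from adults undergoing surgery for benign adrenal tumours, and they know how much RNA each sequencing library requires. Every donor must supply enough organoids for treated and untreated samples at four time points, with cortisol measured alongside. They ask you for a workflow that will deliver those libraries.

Whether they have anything to sequence depends largely on plating. Put these cells in Matrigel domes and you should expect adherent growth, with most lost when you passage. Domes suit stem cells that each generate an organoid. Adult adrenal cells divide sparingly and assemble with their neighbours, and gel probably gets in the way. We therefore use suspension.

First, cover the wells of 24-well plates with 1.6% Pluronic F-127 in PBS. Leave them two hours at room temperature, then wash twice with PBS.

Second, mince the tissue and digest it for 30 minutes at 37°C in 1,000 U/mL collagenase I. Stop with 10% serum and filter at 70 µm.

Third, make the medium. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Per millilitre, add 200 ng WNT3A, 500 ng R-spondin1, 50 ng EGF, 50 ng FGF2, 25 ng FGF7 and 100 ng FGF10.

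Fourth, and underline this, seed about 30,000 cells per well with no matrix at all. Refresh the medium every three days, holding back the aggregates. Floating organoids should appear during week one, whereas spreading cells point to a faulty coating.

Fifth, at every passage, divide the number recovered by the number seeded, and set that donor's split ratio and timing accordingly. Do the time course by passage three. Waiting longer buys few cells, so a bigger experiment needs more wells at the outset.

Finally, before paying for sequencing, look for lipid droplets, widespread NR5A1 and CYP11B1, little SULT2A1, almost no CHGA, and a cortisol rise with ACTH.

Your gene list will describe mainly fasciculata-like cells, without normal zonation or a medulla. Remember too that this method comes from a single laboratory. Another matrix might work, and you can find out by comparing post-passage recovery on leftover cells.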